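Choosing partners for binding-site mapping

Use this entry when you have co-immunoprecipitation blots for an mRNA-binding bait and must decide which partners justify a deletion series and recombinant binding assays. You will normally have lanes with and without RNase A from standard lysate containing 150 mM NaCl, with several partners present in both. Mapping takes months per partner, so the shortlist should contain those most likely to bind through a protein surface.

Do not shortlist from those lanes alone. Compact particles can protect bridging RNA at 150 mM NaCl, leaving you searching for a protein interface that does not exist.

1. Set aside partners that RNase has already released, since their RNA dependence is clear.
2. Prepare fresh lysate in 20 mM Tris pH 7.4, 150 mM NaCl, 1% Triton X-100 and protease inhibitors. Pre-clear it to reduce background.
3. Dispense six 900 µL portions. Add 3, 63 or 93 µL of 5 M NaCl to two tubes each, for 150, 450 and 600 mM in a final 1 mL. This step matters most, because salt must loosen the particles during digestion.
4. Add RNase A to 100 µg/mL in one tube per pair and buffer to the other, then make up to volume. The controls reveal what salt does by itself.
5. Incubate all six together. Start with 30 minutes at 25 °C, but measure surviving RNA and adjust, since these conditions are unvalidated and salt affects the enzyme.
6. Immunoprecipitate, wash identically, and blot for partners and bait so that you can correct for recovery.
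7. At each salt, divide partner/bait with RNase by partner/bait without it. Collect about four independent experiments, because blots vary.
8. Judge each partner at the highest salt its control tolerates. Drop those that RNase now releases, as they depend on RNA. If salt alone removes one, try an intermediate concentration, and leave it unclassified if that fails.
9. Retest persistent poly(A)-binding protein with RNase I, since RNase A largely spares poly(A).
10. Shortlist partners whose values stay near one, especially if another partner was released in the same tube, which shows that digestion worked. Direct contact still needs testing with purified proteins.

Evidence for this protection is limited and no universal salt threshold is known, so run the series for each new bait with resistant partners.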